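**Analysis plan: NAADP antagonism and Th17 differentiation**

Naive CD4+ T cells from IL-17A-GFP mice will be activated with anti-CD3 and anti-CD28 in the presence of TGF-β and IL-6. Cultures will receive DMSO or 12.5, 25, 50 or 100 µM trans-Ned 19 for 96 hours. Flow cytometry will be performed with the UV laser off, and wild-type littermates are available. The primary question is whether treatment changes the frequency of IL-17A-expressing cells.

The antagonist is itself fluorescent and can raise GFP-channel background without UV excitation. A DMSO-derived gate could therefore produce a reproducible but false dose response. Because the supporting evidence comes from one laboratory, we will measure this bias locally.

**Primary analysis.** Wild-type cells will undergo identical polarization, dosing, washing and acquisition. At each concentration, their 99.5th percentile will define positivity solely for reporter cultures at that concentration. Intensities will be reported after linear subtraction of the corresponding wild-type median.

**Checks.** All active detectors will be examined for compound signal. We will record f, the treated wild-type fraction exceeding the DMSO gate, and correct DMSO-gated reporter frequencies as (observed − f)/(1 − f). This assumes true positives exceed the gate and should approximate the primary result.

**Interpretation.** Real induction can coexist with background, so persisting increases will be tested by IL-17A ELISA and with BZ194 at roughly tenfold higher concentrations. Proliferation will be tracked and doses interpreted separately, since division is expected to slow at 50 µM and stop at 100 µM.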